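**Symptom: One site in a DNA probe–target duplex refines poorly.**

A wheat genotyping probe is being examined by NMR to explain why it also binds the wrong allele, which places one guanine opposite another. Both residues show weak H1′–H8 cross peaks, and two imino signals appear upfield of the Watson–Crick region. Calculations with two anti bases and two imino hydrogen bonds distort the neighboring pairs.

**Likely cause:** The guanines may be trading syn and anti roles within a Hoogsteen pair. This broadens away the strong NOE that would reveal syn. Only the anti imino is bonded, although the exposed one can also give a signal.

**Remedy:** Remove those restraints and adopt the exchanging pair provisionally. Remake the probe with N1-methyl-deoxyguanosine at the mismatch to hold one orientation, then record an aromatic HSQC. A C8 about 4 ppm downfield of anti guanines indicates syn. Apply the result to the original probe only if the exposed imino disappears and the others stay nearly unchanged.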